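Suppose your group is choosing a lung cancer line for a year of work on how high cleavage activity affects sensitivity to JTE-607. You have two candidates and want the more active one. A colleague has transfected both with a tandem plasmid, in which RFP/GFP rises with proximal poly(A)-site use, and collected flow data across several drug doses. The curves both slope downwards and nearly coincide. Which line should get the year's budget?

Ordinarily we would call it a tie and pick the easier line to grow. But that choice rests on a transient reporter, which can flatten differences between lines in both baseline usage and drug response. Those falling curves establish only that the drug acts in each line.

So before you spend the money, integrate the reporter. Use piggyBac transposase and an inducible cassette, make three independent pools per line, and select for about two weeks so that unintegrated DNA disappears. Do likewise for a control missing the proximal site. Induce for about 48 hours, take median log2(RFP/GFP) among RFP-positive cells, and subtract each line's control. Now repeat the titration from 0.1 to 10 µM. Your candidate is the line with greater proximal usage and the steeper fall.

Why should integration matter? Processing is coupled to transcription, so chromatin, elongation or copy number might be responsible, but that is untested. The evidence for the effect is itself slim, so make sure endogenous isoform ratios support your choice before committing.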